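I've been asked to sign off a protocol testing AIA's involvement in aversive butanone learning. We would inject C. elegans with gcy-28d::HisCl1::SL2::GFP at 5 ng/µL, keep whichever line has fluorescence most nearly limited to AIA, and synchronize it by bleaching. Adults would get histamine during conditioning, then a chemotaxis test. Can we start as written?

The selection step commits us to a solitary lesion, assessed by overall success. That underestimates anything with an understudy. Bacteria deprived of their transferrin receptor can grow on transferrin regardless, probably by importing stray iron through a different transporter, and the receptor looks useless.

Our equivalent of growth is learning, which other neurons can probably support without AIA. We might discard the revealing lines and then declare AIA irrelevant. Acute silencing with AIA-directed promoters does miss its role, while a gcy-28d line with wider expression nearly erases learning.

I'll amend the protocol first. We'll score every labeled neuron and save lines with dependable AIA expression plus extra cells, keeping the cleanest for comparison. Each gets 90 minutes with or without 1 mM butanone, with or without 10 mM histamine. In a line with a histamine-dependent defect, we'll drive sense and antisense HisCl1 RNA from the long ins-1 promoter, and see whether freeing AIA restores learning.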